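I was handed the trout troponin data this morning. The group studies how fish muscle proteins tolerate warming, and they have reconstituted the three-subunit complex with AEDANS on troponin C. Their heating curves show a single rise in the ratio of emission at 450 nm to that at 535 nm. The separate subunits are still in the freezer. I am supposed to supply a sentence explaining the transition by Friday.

My instinct is to write "the dye becomes buried", but troponin C could be leaving its partners, and I don't know its spectrum when alone. A labelled myosin light chain can get bluer simply by coming off, though I cannot assume troponin does likewise. I'll thaw labelled troponin C, compare it with unheated complex in identical buffer, and warm it at the group's rate. If it is already bluer and its ratio stays flat, I'll propose release. If the starting spectra overlap, I need something beyond release to explain the rise.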